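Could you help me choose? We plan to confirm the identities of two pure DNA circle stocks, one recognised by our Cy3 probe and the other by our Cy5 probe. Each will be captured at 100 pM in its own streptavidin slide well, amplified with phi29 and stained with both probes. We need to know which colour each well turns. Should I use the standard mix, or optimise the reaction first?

Bleed-through needn't concern you, since ordinary filters separate those dyes well.

Your signal will come from single molecules on a surface, and when such signals spread out, they can be overlooked or counted in fragments. Rolling circle products do this on streptavidin glass in standard buffer. That is why people counting circles add 15% PEG 4000, which gives about one bright spot each and far outperforms compaction oligonucleotides.

For spreading to mislead you, however, the answer has to depend on individual spots. Yours depends on the colour of a well crowded with one kind of product. The strands may well be sprawling, but that can't change which probe they bind.

Use the standard mix for two hours at 37 °C. Wash, stain for ten minutes with each probe at 100 nM, wash again and read both channels.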